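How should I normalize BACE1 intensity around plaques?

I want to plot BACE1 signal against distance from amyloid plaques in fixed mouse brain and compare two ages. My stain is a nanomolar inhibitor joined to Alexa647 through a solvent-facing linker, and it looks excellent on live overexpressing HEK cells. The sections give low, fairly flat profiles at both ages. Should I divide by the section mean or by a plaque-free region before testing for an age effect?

Normalizing to a reference region is customary, but it assumes that your signal comes from BACE1, and yours may be background. The dye is part of a small ligand even when the linker faces solvent. Alexa647 can leave an inhibitor around a hundred times less potent than a sulfonated rhodamine would. Such a probe may still light up live overexpressing cells while failing on fixed samples and endogenous enzyme.

First, preincubate an adjacent section with about 2 µM unlabeled inhibitor. If the signal stays the same, those profiles cannot tell you about age.

Then make the Alexa488 conjugate and measure both probes against the parent in one activity assay, with probe-only blanks. Do check, because the case for rhodamines comes from very few compounds. Titrate the better binder on your fixed sections, starting around 100 to 300 nM, and confirm that competition and knockout remove the staining.

Use unstained sections to assess autofluorescence around plaques. Once you have specific signal, subtract the blocked-section profile and compare ages, with one summary per animal.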